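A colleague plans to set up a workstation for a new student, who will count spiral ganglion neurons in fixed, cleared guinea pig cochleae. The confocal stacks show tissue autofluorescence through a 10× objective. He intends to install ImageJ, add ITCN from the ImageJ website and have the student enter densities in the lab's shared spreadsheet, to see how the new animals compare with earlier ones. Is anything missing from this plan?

The source of the plug-in needs to change. Two downloads are called ITCN, and on images like these the ImageJ-website one, which shows no threshold setting, reports on average about 1.6 times as many neurons as a person counts. It runs high from base to apex. The UC Santa Barbara version at threshold 0.1 lands near manual counts on average. If the spreadsheet mixes the two, the software alone could make one set of animals appear to have lost neurons.

He may ask why they disagree. The likely explanation is that the version without the setting runs at a threshold of 0.0, though the two may also process images differently in other ways. The choice of download is the same whichever is true.

I would set up the workstation as follows.

1. Install ITCN from the Center for Bio-Image Informatics at UC Santa Barbara.
2. Open it with the student, confirm that it has a threshold field, and enter 0.1. These first two steps matter most.
3. For the 10× images, count cells larger than 17 µm in diameter and at least 8.5 pixels apart. Check the image scale, since pixel values depend on it.
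4. Add version and threshold columns to the spreadsheet, and carry both into every report.
5. Establish both for the earlier entries before comparing animals. Keep any made with the Santa Barbara version at 0.1 as they are.
6. Recount the stacks behind any entries made with the other version, wherever those stacks are still available.

The student should also know that the agreement with hand counting applies to the whole-cochlea average, and that a single region can come out high or low. With the Santa Barbara version installed and 0.1 written into the instructions, the counting can begin.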